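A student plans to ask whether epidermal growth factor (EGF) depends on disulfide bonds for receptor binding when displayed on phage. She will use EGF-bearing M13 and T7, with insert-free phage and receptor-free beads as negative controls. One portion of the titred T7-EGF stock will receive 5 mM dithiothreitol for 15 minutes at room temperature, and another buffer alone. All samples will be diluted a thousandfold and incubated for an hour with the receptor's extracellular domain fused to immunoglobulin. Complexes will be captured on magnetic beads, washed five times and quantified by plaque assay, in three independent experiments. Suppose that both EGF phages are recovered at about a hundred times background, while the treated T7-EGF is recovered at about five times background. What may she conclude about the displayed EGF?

During its 15 minutes in dithiothreitol, displayed EGF faces a large excess of reductant that can open its three disulfides and loosen the receptor-binding loops. The carrier phage meets the same reagent, so lost infectivity could masquerade as lost binding. However, about 95% of the particles would have to be inactivated to explain the twentyfold drop. T7 assembles in the reducing bacterial cytoplasm and does not rely on disulfides to hold together, making such damage unlikely under this mild treatment.

On dilution, the phage enters about 5 µM dithiothreitol, which is far too little to be likely to disable the folded receptor fusion within an hour. During that hour and the washes, some EGF may reoxidise and regain its fold. This would restore binding, so it could contribute to the residual signal but could not create the loss.

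She may conclude that EGF displayed on both phages binds the receptor, and that efficient binding by T7-displayed EGF depends on intact disulfide bonds. The remaining fivefold signal may reflect incomplete reduction or refolding and does not establish disulfide-independent binding. The same dependence is expected on M13, although only T7 was tested with reductant.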